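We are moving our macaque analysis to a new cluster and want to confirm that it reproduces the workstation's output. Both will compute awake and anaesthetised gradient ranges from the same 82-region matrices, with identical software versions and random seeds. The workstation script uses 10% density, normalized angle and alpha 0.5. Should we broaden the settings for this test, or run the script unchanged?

Random initialisation is the obvious concern, but your matched seeds cover it.

You are comparing states through steps that discard weak values and squeeze the rest together, which can make different inputs look alike. That is probably why these defaults can miss anaesthetic contraction that cosine or 50–90% density detects, while changing alpha barely helps.

To mislead you, however, that insensitivity would have to feed a conclusion about the brain. Yours concerns two computers. If the script understates a contraction, a correct installation will understate it by the same amount.

Run the script unchanged on both machines, subtract the ranges scan by scan, and accept the installation if they agree within numerical tolerance.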